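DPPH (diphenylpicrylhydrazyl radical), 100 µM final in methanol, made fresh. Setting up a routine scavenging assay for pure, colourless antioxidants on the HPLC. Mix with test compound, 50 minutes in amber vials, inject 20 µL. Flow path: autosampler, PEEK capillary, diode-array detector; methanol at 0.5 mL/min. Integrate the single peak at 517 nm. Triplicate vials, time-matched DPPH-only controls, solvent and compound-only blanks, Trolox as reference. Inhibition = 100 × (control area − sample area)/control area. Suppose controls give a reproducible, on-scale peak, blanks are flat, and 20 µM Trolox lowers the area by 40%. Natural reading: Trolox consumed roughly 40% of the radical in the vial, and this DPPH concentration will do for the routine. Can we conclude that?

The claim is that a 40% fall in peak area represents about 40% of the radical consumed. Each Trolox molecule reduces about two of DPPH, so 20 µM should remove about 40 µM of the 100 µM present, well within 50 minutes. The supposed result is what the chemistry predicts, but it is worth asking whether anything else could produce it.

The flow path has no column, so the single peak contains radical, reduced DPPH, Trolox and its products together. Its area measures their combined absorbance at 517 nm, much as a cuvette reading would. That matters only if something besides the radical contributes appreciably. The flat blanks exclude the test compound and an injection disturbance. They do not cover reaction products, but reduced DPPH is yellow and absorbs only weakly there, while oxidised Trolox absorbs mainly in the ultraviolet. Even if the products retained a tenth of the original absorbance, a 40% fall would mean about 44% consumption, which leaves the approximate reading intact.

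The area could also fall because radical is lost without any help from Trolox. However, the solution is fresh, the vials are amber, and time-matched controls account for background decay. Erratic injection or variable losses in the tubing would show up as irreproducible control areas. Reaction could continue after injection, since the reagents travel together, but transit through a capillary at 0.5 mL/min takes seconds, against 50 minutes in the vial.

The remaining concern is that 100 µM might be too concentrated for area to track concentration. With an absorption coefficient of roughly 11,000 to 12,000 per molar per centimetre, the undiluted control would read about 1.1 to 1.2 in a 10 mm cell, and dispersion can only lower that. This is within the normal linear range of a diode-array detector and agrees with the on-scale peak. Serious compression would also have pulled the Trolox response below the predicted 40%.

None of these alternatives explains the decrease or materially changes its size, and pure, colourless compounds do not need separating from the radical for this measurement. Given those results, you can conclude that Trolox consumed roughly 40% of the DPPH, and go ahead with 100 µM for the routine as planned.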